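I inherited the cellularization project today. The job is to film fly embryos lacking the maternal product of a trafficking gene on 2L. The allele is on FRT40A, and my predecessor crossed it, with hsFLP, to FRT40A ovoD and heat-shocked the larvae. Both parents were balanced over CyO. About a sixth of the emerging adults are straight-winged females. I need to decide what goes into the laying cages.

Eggs in this scheme come from germ cells that lose ovoD through recombination and become homozygous mutant, so I first need living mutant/ovoD females. With grainyhead and the common 2R ovoD chromosome, those females die, forcing a switch to GFP-marked clones and hand-sorting. My insertion is on 2L, and the females are appearing at the expected one-sixth, so that problem is absent.

I will cage straight-winged virgins with wild-type males, check that unshocked females of the same genotype are sterile, and film the embryos as planned.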